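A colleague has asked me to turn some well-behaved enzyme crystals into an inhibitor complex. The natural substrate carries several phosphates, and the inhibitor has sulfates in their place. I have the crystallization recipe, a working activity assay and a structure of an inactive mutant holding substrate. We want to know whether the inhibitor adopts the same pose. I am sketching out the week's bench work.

What do I actually know about binding in these drops? I only know that substrate binds the mutant. Phosphates can pick up protons where sulfates stay charged, which may explain why a mimic's affinity can fall around a hundredfold within 2.5 pH units. Simply adding inhibitor could produce an empty site.

So the week starts with assays. Holding substrate fixed, I will measure IC50 from the growth pH to well past the activity optimum. If inhibition is competitive, each pH's Km lets me estimate Ki = IC50/(1 + [S]/Km). Evidence that the effect is general is thin, and tight binding under growth conditions would let me soak normally.

Otherwise, grown crystals go briefly into fresh stabilizing solution at the most inhibitory pH they withstand, with about as much ligand as dissolves. Buffer near 0.6 M should stop the ligand and carried-over liquid from shifting the pH. All three conditions stay fixed through cryoprotection.

If crystals crack, I will change pH gradually. If omit maps lack the full ligand, I will reexamine pH first.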